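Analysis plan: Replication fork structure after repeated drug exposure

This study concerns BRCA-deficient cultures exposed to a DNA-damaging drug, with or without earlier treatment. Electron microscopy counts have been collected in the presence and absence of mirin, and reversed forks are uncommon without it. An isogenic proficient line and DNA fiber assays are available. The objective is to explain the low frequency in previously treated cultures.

Two endpoints will determine the conclusion. The first is nascent-tract shortening in deficient cells, measured on fibers under the microscopy treatments, with challenge alone as the positive control. The second is the change in reversal caused by pretreatment in proficient cells without mirin, where protection makes the count a better guide to formation. Replication will be sufficient to detect a drop of several percentage points.

The increase with mirin will not serve as an estimate of degradation. The compound also lowers detectable gapping behind forks and may redirect repriming toward reversal, so both explanations can produce rescue. Since redirection is unconfirmed, we will check for effects beyond arm protection by scoring internal daughter-arm gaps in every sample, omitting junction gaps and confirming with S1 nuclease.

We will infer degradation if short tracts and low reversal both respond to mirin. We will infer reduced formation if tracts are preserved, gaps rise and proficient cells reverse less. In that event, PRIMPOL depletion should restore degradation in pretreated deficient cells. Other patterns will remain unassigned, and preserved tracts will exclude only extensive resection.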